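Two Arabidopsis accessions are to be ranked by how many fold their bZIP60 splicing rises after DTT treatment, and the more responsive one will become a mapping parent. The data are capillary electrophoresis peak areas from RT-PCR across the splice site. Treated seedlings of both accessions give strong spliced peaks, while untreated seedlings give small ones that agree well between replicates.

A quick treated-to-untreated ratio would understate induction and could reverse the ranking, because its denominator may be mostly PCR artifact.

Unspliced bZIP60 yields a little spliced-size product during amplification, probably through its double hairpin. Each measurement is therefore true signal plus background. With true treated and untreated amounts T and C, and similar background B in both, the raw ratio is (T + B) / (C + B). B hardly changes a large T, but as C approaches zero the ratio approaches 1 + T/B, which reflects the assay instead of the resting plant.

To recover T and C, obtain B from genomic DNA replicates, amplified and run with the samples at comparable unspliced input. Where the unspliced peak saturates, work in copies using a dilution series of spliced RNA processed like the samples. Corrected copies per microgram equal N × D / m − B, for interpolated copies N, cDNA dilution factor D and m micrograms of RNA, with B in the same units.

Divide only if untreated signal exceeds mean background by three standard deviations. Otherwise the fold change cannot be estimated, so compare the accessions by corrected treated amounts.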